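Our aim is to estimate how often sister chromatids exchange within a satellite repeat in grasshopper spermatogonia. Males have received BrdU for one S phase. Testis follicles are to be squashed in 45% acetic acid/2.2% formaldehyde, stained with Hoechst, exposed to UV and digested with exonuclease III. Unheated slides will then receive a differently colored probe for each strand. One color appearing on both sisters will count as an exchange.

Before collecting tissue, we will change the fixative to 13% acetic acid/4% formaldehyde, applied for 4–5 minutes. Even that short a time in 45% acid can produce signal independent of BrdU, probably because acid-induced breaks let exonuclease III digest either strand. Signal on the wrong sister could then imitate or hide an exchange.

Scoring will begin only when follicles from males given no BrdU, processed identically, are essentially blank. The recipe comes from experience with fly testes, so if this control lights up, we will reduce the acid further while keeping spreads readable.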